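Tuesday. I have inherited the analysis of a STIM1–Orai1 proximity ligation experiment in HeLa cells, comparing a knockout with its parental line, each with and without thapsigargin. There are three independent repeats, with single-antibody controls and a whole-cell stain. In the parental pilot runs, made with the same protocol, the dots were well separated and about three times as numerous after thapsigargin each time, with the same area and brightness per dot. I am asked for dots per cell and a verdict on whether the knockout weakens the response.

Will counting answer this? It can fail when a stimulus gathers proteins into clusters and the spots get bigger without becoming more numerous. Store depletion can do that with this pair, possibly because neighbouring amplification products merge, although that explanation is untested. A flat count would then conceal a response.

Labs get different results on this point, so the check has to come from our own controls. The pilot already supplies it. Our dots stay separate, keep their size and brightness, and reproducibly increase in number. Counting captures the response here, and I will use dots per cell as requested.

1. I will confirm that compared samples were processed together with equal amplification times, and that the images are unsaturated, cover each dot with several pixels and use the same plane selection.
2. I will draw cell outlines from the whole-cell stain, so that the PLA signal cannot influence them, and subtract background.
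3. I will set one threshold for each experiment from its single-antibody controls, making sure that dots in resting cells survive it.
4. I will count within each outline using Analyze Particles in Fiji, with a minimum size to reject noise. Cells without dots stay in as zeros.
5. For each line and repeat, I will subtract the mean resting count from the mean thapsigargin count. I will then compare those increases between lines, with the three experiments as my replicates.
6. I will nudge the threshold up and down to see whether the verdict holds, and compare it with calcium entry in the two lines.

If the increase is consistently smaller in the knockout, I will report a weaker gain in STIM1–Orai1 proximity after store depletion. The figure will show dots per cell, described as a relative index.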